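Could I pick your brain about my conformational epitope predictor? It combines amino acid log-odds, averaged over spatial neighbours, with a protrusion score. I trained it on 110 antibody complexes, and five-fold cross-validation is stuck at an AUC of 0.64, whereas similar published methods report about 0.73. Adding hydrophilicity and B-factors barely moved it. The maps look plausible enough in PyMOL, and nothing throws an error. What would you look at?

I'd look first at how you handle buried residues, both in evaluation and in training. The published 0.73 may come from an easier test, since including buried residues supplies easy negatives. The quickest check is to score your existing predictions on all residues and then on surface residues only, alongside an accessibility baseline. Recalculate accessibility without the antibody, and count residues above roughly 10% relative accessibility as surface. Running one published method on your antigens with your labels will show whether there is a real gap.

If you evaluate on all residues, your log-odds should compare epitope residues with all other antigen residues, including buried ones. Summed over a neighbourhood, they draw much of their power from surface versus core composition, and a separate exposure term may not restore that once it is filtered out. If you filtered by accessibility, put buried residues back in both the table and the neighbourhoods, and compare on the same folds. For ranking surface residues alone, either background could win, so try both.

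Next I'd check the labels. If an antigen appears with several antibodies, merge its epitopes so that real sites aren't counted as negatives, and keep homologues in the same fold. Plot AUC per antigen too. If a subset sits near 0.5, view its labels beside the Fab, because numbering mismatches still give plausible prediction maps.

Only then would I tune, standardising both terms and trying a distance-weighted sum, radii of 8 to 28 Å and different mixing weights within the training folds. If you still get 0.64 on surface residues, that's respectable for these features, and protein language model embeddings are the next thing to try.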